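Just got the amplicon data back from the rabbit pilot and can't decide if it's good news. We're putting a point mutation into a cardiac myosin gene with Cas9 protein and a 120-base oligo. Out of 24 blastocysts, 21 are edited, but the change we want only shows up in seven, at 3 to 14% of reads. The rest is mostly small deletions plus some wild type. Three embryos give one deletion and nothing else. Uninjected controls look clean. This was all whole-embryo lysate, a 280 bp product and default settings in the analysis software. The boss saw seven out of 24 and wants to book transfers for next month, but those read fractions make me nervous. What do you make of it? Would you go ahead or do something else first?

I'd hold off on transfers and run one more pilot. Your guide cuts well, but 3 to 14% of reads means roughly 6 to 28% of cells carrying one correct copy. Such founders may transmit poorly, and myosin indels in their other cells could cause heart disease before they breed.

First, reanalyse with the intended allele supplied, counting only reads with your mutation and no accompanying indel. The three single-deletion embryos could be homozygous, but a larger deletion removing a primer site would look identical, as could dropout from scant template. Run a PCR spanning several kilobases on the leftover lysate.

Then check the design. The cut should be within about 10 bases of the mutation, and the oligo should carry a silent PAM or seed change to prevent recutting. Fix those first if needed. Otherwise, compare your current mix with a phosphorothioate-protected oligo, with and without halving Cas9, using about 20 embryos each. If the substitution suits a base editor without harmful bystander edits, I'd switch to that because it avoids most indels.

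I'd go ahead once several embryos show around 25 to 30% clean reads, ideally with the remainder mostly wild type. Tell your boss that none of the 24 reaches that yet, and offer a provisional booking that depends on the repeat.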